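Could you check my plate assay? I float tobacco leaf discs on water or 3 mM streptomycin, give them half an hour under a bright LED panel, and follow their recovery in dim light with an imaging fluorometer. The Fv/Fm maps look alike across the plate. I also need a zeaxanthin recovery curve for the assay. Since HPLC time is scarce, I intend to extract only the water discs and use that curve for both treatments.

The discs you would skip are those whose photosystem II repair is blocked. Streptomycin can slow zeaxanthin epoxidation, apparently indirectly, even though the images match and the epoxidase is nuclear-encoded.

Divide your injections between both treatments. Freeze replicate discs just after imaging, before exposure, at its end and through four hours of dim light. From zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V), calculate 100 × (Z + 0.5A)/(V + A + Z). Similar peaks with a slower fall indicate reduced epoxidation. Evidence is limited, so replicate enough to check for a gap near ten percentage points.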